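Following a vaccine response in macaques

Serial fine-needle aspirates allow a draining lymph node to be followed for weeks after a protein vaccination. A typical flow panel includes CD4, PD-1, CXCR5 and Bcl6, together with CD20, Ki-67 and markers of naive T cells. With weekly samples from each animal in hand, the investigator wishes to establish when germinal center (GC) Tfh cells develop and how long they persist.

Surface phenotype alone cannot settle the question. In mouse lymph nodes draining an influenza infection, PD-1^hi CXCR5^hi cells precede GCs. Dendritic cell priming gives them moderate Bcl6, comparable to that of PD-1+ CXCR5+ cells, whereas the highest expression requires B cells and accompanies mature GCs. Both stages pass a positivity threshold, so scoring positives places the onset too early.

Begin by establishing whether each sample contains GC B cells, identified in macaques as CD20+ Bcl6+ Ki-67+. Confirm with histology where a biopsy is available. Next, apply constant CXCR5-negative, intermediate and high gates, using antigen-specific T cells where possible. Record Bcl6 mean fluorescence intensity (MFI) and calculate:

Index = (high MFI − naive MFI) / (intermediate MFI − naive MFI).

A value near 1 indicates only intermediate expression. Reserve the name GC-Tfh for samples with both a value well above 1 and evidence of GCs. Present raw MFIs as well, because the denominator can shift, and confirm that the cells' frequency follows that of GC B cells.

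Agreement among laboratories is incomplete, and mouse timing may not transfer. Verify the rise and its schedule in a pilot series.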